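A quiet dish of reporter cells might suggest that a mouse brain extract holds no seeds of α-synuclein, the protein that clumps in Parkinson's disease. Yet extracts from brains full of aggregates can leave these cells blank, possibly because slowly growing clumps cannot keep up with cell division. A faster-aggregating reporter can reveal them.

The difficulty is general. When the thing being sought must thrive inside the test to be noticed, its frailer forms go uncounted. Consider a job in food microbiology.

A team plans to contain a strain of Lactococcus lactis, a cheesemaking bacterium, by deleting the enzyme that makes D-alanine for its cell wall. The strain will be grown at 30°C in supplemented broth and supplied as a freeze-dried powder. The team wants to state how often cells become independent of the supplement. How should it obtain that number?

Here the escaped cell corresponds to the seed, and the agar to the reporter. A cell that makes barely enough wall might perish on a routine plate, so the strain would appear safer than it is.

In E. coli, ordinary LB agar does undercount. A medium with sucrose and magnesium can recover around ten times more D-alanine escapees, probably by stopping them from bursting, and can erase an apparent gain from an extra gene deletion. For Lactococcus this is only a suspicion, and the factor cannot be borrowed.

To settle it, plate the same washed cultures on routine agar and on a protective version, both free of D-alanine. Try 100 g/L sucrose and 5 mM magnesium sulfate, checking on supplemented plates that the strain tolerates them. Count until no new colonies appear, confirm each on the medium it came from, and publish both frequencies, basing the containment claim on the higher.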